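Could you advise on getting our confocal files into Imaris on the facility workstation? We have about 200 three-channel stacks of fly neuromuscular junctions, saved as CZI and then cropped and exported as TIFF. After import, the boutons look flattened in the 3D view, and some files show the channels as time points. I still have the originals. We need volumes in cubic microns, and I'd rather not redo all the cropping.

The TIFF export probably lost the voxel sizes and mislabelled the dimensions. Both are fixable without recropping.

1. Read the X, Y and Z spacing from the CZIs in ZEN or Fiji's Bio-Formats, for each acquisition setting used. Cropping doesn't change these.
2. Open a TIFF in Fiji. If channels appear as frames, swap them with Re-order Hyperstack.
3. In Properties, confirm three channels and one frame, and enter the spacings in microns.
4. Export as OME-TIFF, convert with Imaris File Converter, and check the voxel sizes under Image Properties.
5. Compare one bouton's volume with its original CZI, then batch the rest with a recorded macro, swapping dimensions only where frames exceed one.

If the export also rescaled intensities or reduced bit depth, recrop the CZIs, since that can affect your thresholds.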